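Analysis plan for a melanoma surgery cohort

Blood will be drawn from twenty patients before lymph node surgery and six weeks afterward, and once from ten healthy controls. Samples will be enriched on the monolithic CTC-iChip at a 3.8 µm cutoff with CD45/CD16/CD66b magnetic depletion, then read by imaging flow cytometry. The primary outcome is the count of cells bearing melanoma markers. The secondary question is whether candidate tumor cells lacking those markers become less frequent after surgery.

Bare nuclei will be scored before the secondary outcome is calculated. In healthy and melanoma blood on this system they form roughly half of the nucleated background, exceeding leukocytes and greatly exceeding erythroblasts. Because they stain for DNA, an outcome defined only by absent tumor and leukocyte markers would mainly measure them.

1. We will record the blood volume and concentrate each product 50-fold to about 100 µL. Handling will be the same at every visit, since some bare nuclei may come from cells broken in processing.

2. We will stain with DRAQ5, concanavalin A and antibodies against melanoma markers, CD45/CD16, glycophorin A and CD41, then acquire images without further preparation.

3. DRAQ5-positive, melanoma-marker-negative events will form the parent gate.

4. Within that gate, concanavalin A-positive events negative for CD45/CD16, glycophorin A and CD41 will be recorded as bare nuclei.

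5. CD45/CD16-positive events will be recorded as leukocytes, and glycophorin A-positive events as erythroblasts. Megakaryocytes will require continuous CD41 and matching brightfield morphology, with punctate CD41 read as attached platelets. Each class must be negative for the other three class stains.

6. We will report each class as a count per mL of blood and as a percentage of the parent gate. Together, the four should cover over 90% of the background. Each sample's own bare nucleus count will be used in all calculations.

7. Remaining events will be listed as unassigned and reviewed in brightfield for cytoplasm. Absence of staining will not be taken as proof of tumor origin.

The secondary outcome will be the within-patient change in intact, unassigned events per mL, presented beside the healthy control values, with bare nuclei excluded and reported on a separate line.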